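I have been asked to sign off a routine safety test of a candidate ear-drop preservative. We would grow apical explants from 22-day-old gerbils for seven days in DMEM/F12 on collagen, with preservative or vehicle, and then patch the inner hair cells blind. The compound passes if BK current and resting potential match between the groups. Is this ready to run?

A pass here means no difference from the control, so I need the control to keep the thing that might be damaged. If a trait needs constant upkeep from a signal missing in culture, both groups will lose it, and their agreement will mean very little.

BK current is such a trait. It is maintained by depolarisation through resting transducer channels, and millimolar calcium closes most of these. By day 7 I would be comparing two groups with almost no BK, and might clear a harmful compound. Resting potential won't rescue the test, because immature currents can hold it at much the same value.

It isn't ready, then. The cells should be recordable through day 8, but ordinary medium costs them their BK current by about day 5 and brings back the immature rectifier I_K1, at roughly 100 pA by day 8.

I'll ask for both groups to be grown at about 40 µM free calcium, using roughly 2.2 mM HEDTA and checking the result, since that increases transducer current and preserves more BK. We will add acute tissue as a reference, and drop resting potential as evidence of maturity. I'll accept a pass only if the day 7 vehicle cells retain enough fast current for a loss to show.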